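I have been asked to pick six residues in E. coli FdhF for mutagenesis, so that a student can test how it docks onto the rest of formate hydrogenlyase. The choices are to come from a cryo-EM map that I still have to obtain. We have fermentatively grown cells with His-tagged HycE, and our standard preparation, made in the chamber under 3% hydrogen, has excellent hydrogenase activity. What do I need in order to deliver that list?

I need particles that actually carry FdhF. Purification under hydrogen preserves hydrogenase activity but loses nearly all of this subunit, so our standard preparation would give me no interface to read. I will work in air from lysis through grid freezing, accepting partial occupancy and a damaged [NiFe] site. Because the evidence for this is limited, I will first confirm that the 80 kDa band co-elutes with the Hyc subunits and identify it by mass spectrometry. Then I can choose residues facing HycB and HycF, noting that they describe the air-exposed complex.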